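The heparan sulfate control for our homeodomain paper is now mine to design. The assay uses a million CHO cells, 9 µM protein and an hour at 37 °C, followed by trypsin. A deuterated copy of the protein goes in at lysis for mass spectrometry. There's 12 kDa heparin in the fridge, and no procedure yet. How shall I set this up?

Uneven recovery is the obvious worry, but the deuterated standard corrects for it. Less obviously, I'd be blocking with something that carries several proteins at a time. If I undersupply it, it may herd them into lumps that cells can still eat.

Assuming three homeodomains per chain, I need 3 µM chains, or 36 µg/mL, just to match the protein. Casually picking 10 could push the signal upward and make our proposed route look wrong.

Long heparin can boost uptake severalfold when protein is in surplus, probably through aggregate endocytosis. Some labs get inhibition at low doses, though, so I have to measure the curve. I'll use 0, 4, 12, 36, 108 and 200 µg/mL, with the competition control starting at 108, where chains equal protein. I'll check for particles by light scattering and won't spin the mixtures. If anything enhances, I'll see whether a 20-residue fragment loses the effect, and whether it reverses at 4 °C against a heparin-free cold sample.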